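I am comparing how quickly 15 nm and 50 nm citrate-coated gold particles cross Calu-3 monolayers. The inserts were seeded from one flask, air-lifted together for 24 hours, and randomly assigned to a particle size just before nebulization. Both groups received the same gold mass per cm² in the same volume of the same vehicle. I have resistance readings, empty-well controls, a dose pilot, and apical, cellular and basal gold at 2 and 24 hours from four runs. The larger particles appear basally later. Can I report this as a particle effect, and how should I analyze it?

Yes, the ordinary analysis of translocated fractions suits this design.

An early lag becomes ambiguous when the groups carry different depths of surface liquid, as different cell lines can after a day in air. The same deposit is then more dilute and farther from the cells in one group. Your inserts came from one flask, were air-lifted together and were randomized just before receiving equal liquid volumes. There is no systematic difference in starting depth, so you need no extra inserts to measure or match it.

Proceed as follows.

1. Apply the same resistance criterion to both groups, and exclude leaky inserts before looking at their gold values.

2. Confirm from your notes that the undersides were washed and the inserts moved to fresh plates after nebulization. Gold that bypassed the monolayer would inflate the early basal signal.

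3. Use the pilot to confirm that your dose gives quantifiable basal gold and lies where the fraction crossing is independent of dose for both sizes.

4. Subtract blanks, then calculate the percentage translocated as 100 × basal gold / deposited gold. Take deposition from the empty wells for that size and run, scaled to the insert area.

5. Add the apical, cellular and basal amounts and divide by deposition. Recovery is seldom complete, but it should be similar for the two sizes.

6. Average replicate inserts within each run. At each timepoint, calculate the difference between sizes within each run, then report the mean of the four differences with a confidence interval.

7. Plot all three compartments at both times, so readers can see where the remaining gold sits and whether the larger particles catch up.

If the early difference is consistent across runs, report that the 50 nm particles cross this culture more slowly under your exposure conditions.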